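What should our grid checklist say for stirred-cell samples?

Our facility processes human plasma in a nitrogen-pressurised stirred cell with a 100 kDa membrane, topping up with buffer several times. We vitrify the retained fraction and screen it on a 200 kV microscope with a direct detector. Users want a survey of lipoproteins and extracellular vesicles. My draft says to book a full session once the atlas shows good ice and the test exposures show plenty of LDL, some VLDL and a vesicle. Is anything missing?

Best answer: Remove the LDL and vesicle requirements, or you will reject good grids.

Driving the filtration with gas does not change what the membrane holds back. Immunoglobulins and fibrinogen stay in the cell, and some albumin survives the buffer exchanges. The microscope projects all of this protein onto your particles. You can estimate the overlap as concentration × particle footprint × ice thickness, which comes to around fourteen albumins for each LDL with undiluted plasma and 100 nm ice. LDL fades into the resulting texture, although it greatly outnumbers the VLDL that you can still see.

Here is a better checklist.

1. Ask what the user needs. The stirred cell can suffice for VLDL detection. For clearer VLDL and vesicles, use a 35 nm size exclusion column, and warn that it also depletes LDL and HDL. Send LDL sizing to NMR or a pilot density isolation.

2. Take test exposures that resolve bilayers. Start near 0.55 nm pixels, −5 µm defocus and 32 electrons/Å², and align the frames.

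3. Pass a retentate when thin vitreous ice contains discernible filled spheres of about 30–80 nm with no bilayer. These are VLDL. A grainy background is normal.

4. Record 18–25 nm objects only as putative LDL. Vesicles, typically around 50 nm, turn up too seldom to be required.

5. Derive frequency thresholds and session length from pilot counts.

6. For automated vesicle analysis, train segmentation on bilayers, using liposomes as examples, and measure diameters with a Hough circle transform. Validate against hand annotations for every preparation, and do not report counts as plasma concentrations.

The masking has been described only qualitatively, on one setup. Check yours by comparing equal amounts of purified LDL added to buffer and to retentate. Thinner ice, more dilution or higher magnification might help, but test them before promising users anything.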